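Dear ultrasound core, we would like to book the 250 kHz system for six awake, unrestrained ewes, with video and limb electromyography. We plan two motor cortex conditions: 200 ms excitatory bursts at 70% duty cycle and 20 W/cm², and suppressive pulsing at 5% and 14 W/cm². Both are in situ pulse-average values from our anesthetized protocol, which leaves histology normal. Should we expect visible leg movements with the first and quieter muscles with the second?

Thank you for the details. Both doses owe their credentials to experiments in which the subject was unconscious. That leaves untested how an animal responds to receiving the stimulus, and once it is awake, such a response can imitate the intended effect or obscure it.

You may well see movement, but it is likely to be disturbance. Expect head shaking or sudden movements in over half of the ewes with excitation, and in most with suppression. The reason is unknown. You could score a startle as a cortical motor response, while losing the small suppressive effect in the commotion. At tolerated doses, excitation should not be expected to move a limb visibly.

Settings that spare tissue are often too strong for awake sheep, so we will begin your booking by adjusting them for each ewe. The two schemes need separate tests, with five bursts for excitation and about ten seconds for suppression. After any reaction we will lower the intensity and repeat until she is undisturbed. Plan for many to finish near 5 W/cm², a quarter to a third of your values, and match these in off-target controls. For suppression, record during steady walking and look for a reversible contralateral fall of about 4–8%.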